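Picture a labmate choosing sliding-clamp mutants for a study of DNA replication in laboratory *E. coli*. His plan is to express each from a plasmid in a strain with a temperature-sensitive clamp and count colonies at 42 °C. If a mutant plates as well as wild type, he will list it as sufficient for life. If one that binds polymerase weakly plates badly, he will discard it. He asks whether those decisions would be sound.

These colony counts come from cells that make two kinds of clamp subunit, and heating need not remove the chromosomal kind. The clamp is a dimer, and its mutants can complement a temperature-sensitive host yet fail to support life alone, apparently because mixed clamps form. Good plating therefore does not establish sufficiency.

He should first try plasmid shuffling. That means covering a chromosomal deletion with a removable wild-type plasmid, introducing the mutant, and selecting for loss of the cover. A blot that distinguishes the proteins should confirm that the original clamp is gone. He should compare both hosts at 42 °C and also plate the deletion host at normal temperature, taking wild type, empty vector and a partly defective normal binder through the same procedure.

Discarding the weak binder could be premature too. Such mutants can be underrated in yeast, on thin evidence, which makes this a risk to test in bacteria. Results vary by lab, so he needs his own comparison.

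He should keep scores that agree, report rescue only by cooling as heat sensitivity, and otherwise follow the deletion host.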